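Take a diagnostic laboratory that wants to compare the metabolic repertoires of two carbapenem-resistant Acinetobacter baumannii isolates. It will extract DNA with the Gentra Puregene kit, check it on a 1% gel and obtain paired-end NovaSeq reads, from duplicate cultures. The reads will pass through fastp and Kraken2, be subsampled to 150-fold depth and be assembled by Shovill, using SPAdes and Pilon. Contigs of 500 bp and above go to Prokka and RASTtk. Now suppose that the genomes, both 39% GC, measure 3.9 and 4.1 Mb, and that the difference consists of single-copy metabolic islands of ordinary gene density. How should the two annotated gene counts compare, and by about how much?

We should expect the larger genome to have roughly 200 more annotated genes, a difference of about 5%. As rough totals, we might see 3,700 protein-coding genes in the 3.9 Mb isolate and 3,900 in the 4.1 Mb isolate.

The estimate follows from the compactness of bacterial genomes. A typical gene, with its share of intergenic DNA, occupies a little over 1 kb. The extra 200 kb has ordinary gene density, so it should hold about 180 to 200 genes. Prokka and RASTtk will give somewhat different totals because they treat short and doubtful reading frames differently, but we should see a similar gap with either, provided that we compare the isolates using the same tool.

We might wonder whether fragmented short-read assemblies could lose enough sequence to hide or exaggerate that gap. For this to matter, tens of kilobases or more would have to go missing from one assembly in particular. At 150-fold depth and 39% GC, however, unique sequence should be covered almost completely. Contigs break mainly at repeats, such as insertion sequences and rRNA operons, and the pieces discarded below 500 bp usually contain little unique coding sequence. Our islands are single-copy, so their genes will assemble even if flanking repeats prevent us from placing them on the chromosome. Collapsed repeats and genes split at contig ends might shift each total by a few tens, and much of that effect will be shared by two isolates passing through the same workflow.

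The annotations should thus recover the real difference of about 200 genes, with the surplus concentrated in the enzymes, transporters and regulators that the metabolic islands encode.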